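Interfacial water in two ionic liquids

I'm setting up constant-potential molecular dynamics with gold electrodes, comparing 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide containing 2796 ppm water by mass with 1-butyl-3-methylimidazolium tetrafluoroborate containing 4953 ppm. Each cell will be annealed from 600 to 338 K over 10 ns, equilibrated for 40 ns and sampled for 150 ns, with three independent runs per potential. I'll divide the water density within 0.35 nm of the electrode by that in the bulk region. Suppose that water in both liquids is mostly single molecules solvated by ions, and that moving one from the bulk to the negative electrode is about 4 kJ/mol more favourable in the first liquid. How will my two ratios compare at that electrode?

I can turn a transfer free energy into a density ratio through the Boltzmann factor, but that treatment is meant for dilute, independent solutes that do not fill the available sites. So I need to check whether water behaves that way here, especially since the two loadings look so different.

The ion pairs weigh about 422 and 226 g/mol, so 2796 and 4953 ppm correspond to roughly 0.066 and 0.062 waters per pair. The loadings are therefore almost matched by mole fraction. By volume they are roughly 0.2 and 0.3 M, and dividing by the bulk density cancels that difference as long as adsorption is proportional to concentration. Mostly isolated, ion-solvated molecules are just what that requires.

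Could the interface saturate anyway? The bulk holds roughly 0.13 to 0.2 waters per cubic nanometre, so even tenfold enrichment over 0.35 nm gives only about 0.5 to 0.7 per square nanometre, against about ten in a water monolayer. Crowding or clustering would have to shift the relative free energy by about 4 kJ/mol to erase the contrast, which seems unlikely at such coverage. Adsorption may deplete a small cell's interior, but using the measured bulk density accounts for that.

I also wonder about slow exchange in these viscous liquids. With a rough water diffusion coefficient of 0.1 square nanometres per nanosecond, crossing several nanometres takes tens of nanoseconds, so annealing, equilibration and three 150 ns runs should resolve a severalfold difference.

At 338 K, RT is 2.81 kJ/mol, and exp(4/2.81) is about 4.2. I therefore expect the ratio at the negative electrode to be about four times higher in the pyrrolidinium bis(trifluoromethylsulfonyl)imide than in the imidazolium tetrafluoroborate, reflecting the transfer energetics rather than the water loadings. The free energy difference alone does not fix either absolute ratio.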